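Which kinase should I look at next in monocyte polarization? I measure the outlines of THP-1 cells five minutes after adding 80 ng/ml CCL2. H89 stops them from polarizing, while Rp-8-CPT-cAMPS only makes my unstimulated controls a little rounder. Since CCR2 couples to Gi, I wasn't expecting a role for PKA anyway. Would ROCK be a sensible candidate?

Those rounder controls suggest that your Rp compound works until you stimulate. It competes with cAMP, so rising cAMP could defeat it. Gi coupling doesn't exclude that: CXCL12 quickly raises cAMP in CEM T cells, partly through calcium.

Before trying ROCK, keep the antagonist concentration unchanged and drop CCL2 to 20–25 ng/ml, provided vehicle-treated cells still polarize. Compare each group with its own unstimulated control. Inhibition appearing now would point toward PKA. I'm extrapolating from one T cell line, so check cAMP and PKA with biosensors in your monocytes.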